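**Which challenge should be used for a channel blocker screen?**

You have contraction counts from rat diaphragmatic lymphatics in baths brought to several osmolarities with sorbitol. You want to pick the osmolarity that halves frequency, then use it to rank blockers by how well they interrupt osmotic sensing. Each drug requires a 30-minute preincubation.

Rebuild the curve before choosing. Sorbitol replacing glucose can halve frequency without any osmotic change, so apparent hits might merely counteract sorbitol.

Start by testing your glucose against roughly 5 mM, because excess glucose can also inhibit pumping. Set osmolarity with mannitol over 16.5 mM glucose, and check the control against an osmotically matched, non-suppressive glucose-only bath. Preincubate drugs in that glucose-only bath, since mannitol gives only about 20 dependable minutes. Spend five on baseline and the remainder on one challenge, with time-matched controls.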